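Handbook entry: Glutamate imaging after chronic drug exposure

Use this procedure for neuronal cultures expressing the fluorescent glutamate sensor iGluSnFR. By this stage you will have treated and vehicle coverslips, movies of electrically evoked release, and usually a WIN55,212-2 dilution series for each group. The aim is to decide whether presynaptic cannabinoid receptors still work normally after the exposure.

Inhibition of glutamate release can saturate while only a fraction of CB1 receptors are active. This reserve probably explains why high-efficacy WIN can retain both its EC50 and its maximum when endocannabinoid signaling is almost gone.

1. Image both groups in roughly 0.1–10 µM 2-AG, extending the range until responses plateau. Supplying the natural agonist bypasses its synthesis.
2. On fresh coverslips, apply 0.01–1 µM THC. A partial agonist needs most of the receptors, so it exposes losses early.
3. Stimulate at 0.1 Hz for every drug, including WIN, because faster stimulation weakens partial agonists.
4. Compute inhibition as 100 × (1 − drug response/baseline response), using evoked ΔF/F. Fit logistic curves, since either EC50 or maximum may change.
5. Record weaker 2-AG and THC effects as reduced CB1 function, whatever WIN shows. Avoid claiming receptor loss, which this assay does not measure.

Support comes from limited electrical recordings, and findings vary among labs. Run all three agonists side by side to check whether they diverge in your imaging preparation.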